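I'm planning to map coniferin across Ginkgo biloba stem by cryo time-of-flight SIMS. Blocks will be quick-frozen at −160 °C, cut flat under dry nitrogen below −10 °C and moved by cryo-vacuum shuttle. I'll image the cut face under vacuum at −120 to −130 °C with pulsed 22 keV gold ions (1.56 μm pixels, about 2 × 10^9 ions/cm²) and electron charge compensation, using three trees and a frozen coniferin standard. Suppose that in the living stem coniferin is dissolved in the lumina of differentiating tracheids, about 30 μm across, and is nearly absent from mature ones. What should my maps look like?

The first question is whether the surface stays hydrated. At −120 to −130 °C, ice sublimes at roughly a nanometre per minute or less. An hour therefore removes at most about 0.1 μm, which could enrich solute at the surface but is negligible against a 30 μm lumen. The dose amounts to roughly one ion per 500,000 surface molecules, so almost every impact meets undamaged material, and the average beam power is far too low to cause melting.

Cutting as warm as −10 °C could let ice crystals coarsen and push coniferin into veins or towards the walls. That may mottle individual lumina, but erasing the pattern would require movement across many cells, which is unlikely in a block that stays frozen.

The standard also differs from tissue in salts and other solutes, and these effects on ion yield will not cancel, even between tissue zones. This limits conversion of counts to concentration. However, hiding a contrast between abundant and nearly absent coniferin would require almost complete suppression specifically in the differentiating cells, which is improbable.

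The maps should therefore show a band of coniferin signal in the differentiating xylem just inside the cambium, falling to near background in mature wood. Each lumen spans about 19 pixels, so the signal should be assignable to cell interiors, although sparse counts may require binning. Aglycone fragments confirmed with the standard, such as m/z 180, are the best markers, because sucrose shares the nominal mass of intact coniferin.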